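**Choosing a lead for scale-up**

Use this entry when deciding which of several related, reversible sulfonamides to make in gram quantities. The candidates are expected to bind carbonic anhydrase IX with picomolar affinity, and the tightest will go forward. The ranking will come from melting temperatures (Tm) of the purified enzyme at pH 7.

1. Titrate each candidate to 20 equivalents at constant solvent, including a weaker reversible control. Some of these sulfonamides stop raising Tm at 1:1. Whole-curve fitting mistakes that for weaker binding and could demote your best compound.
2. Fit normally wherever the model holds. Troubleshoot if the control also flattens, because that implicates the assay.
3. Where only the candidate flattens at 1:1, force the ligand-depletion model through the ligand-free and 1:1 points, omitting the plateau. This Kd is provisional, since plateau height might not track affinity.
4. Lower the pH, trying 5, until the entire curve fits. Use that buffer's own ligand-free Tm, because pH also alters stability.
5. Multiply each Kd by the fractions of deprotonated sulfonamide and protonated zinc-bound water, calculated from their pKa values. The resulting intrinsic Kd should be independent of pH, so accept estimates that agree within about twofold.
6. Use an independent assay if they disagree or the plateau remains, because the estimate is unconfirmed.
7. Choose the lead from confirmed pH 7 affinities.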